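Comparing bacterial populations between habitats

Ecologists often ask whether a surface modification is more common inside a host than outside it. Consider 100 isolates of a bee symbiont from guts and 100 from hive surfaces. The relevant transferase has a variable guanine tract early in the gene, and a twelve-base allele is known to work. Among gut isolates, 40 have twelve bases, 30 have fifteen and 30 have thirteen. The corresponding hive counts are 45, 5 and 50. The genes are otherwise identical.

Counting every intact reading frame as active gives 70% in guts and 50% on hive surfaces. This apparent enrichment depends entirely on the fifteen-base allele, whose activity nobody has measured. Its extra codon lengthens the protein by a residue, which can destroy function even though translation continues normally.

For each habitat, let A count isolates with the proven allele, U those with untested in-frame lengths, and N all isolates. The frameshifted thirteen-base isolates are predicted inactive and contribute only to N. Report the predicted active fraction as A/N to (A + U)/N. Here that gives 40% to 70% for guts and 45% to 50% for hive surfaces. Even the direction of the difference is therefore unsettled, and sequencing more isolates will not reveal whether the allele works.

Loss of activity from one added codon is known from a single enzyme and cannot be presumed here. Assay several independent fifteen-base isolates with twelve-base and thirteen-base controls, checking tract lengths and the presence of the acceptor. If they agree, classify that allele accordingly, and only then test for a habitat difference.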